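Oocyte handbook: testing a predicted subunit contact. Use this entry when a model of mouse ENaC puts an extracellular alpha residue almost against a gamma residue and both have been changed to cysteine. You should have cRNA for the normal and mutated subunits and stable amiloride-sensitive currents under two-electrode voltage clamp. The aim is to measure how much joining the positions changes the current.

1. Inject wild type, each single mutant and the double, and treat all alike. Peroxide can inhibit heavily through one free cysteine, so comparison with wild type alone can inflate the result.
2. Screen with 10 mM DTT for two to five minutes. Pairs that bonded spontaneously need reducing and washing first.
3. Expose fresh oocytes, wild type first, to 1 µM copper sulfate for about 40 seconds. This can link the pair and leave controls untouched, but experience is limited, so verify each site.
4. Wash, then add 10 mM DTT for one minute. Linking should withstand the wash and yield to DTT.
5. Give other oocytes 0.045% peroxide for three minutes, buffer for one and DTT for two. Excess, unrecovered loss in a single mutant exposes side oxidation.
6. Express amiloride-sensitive current as R, after over before. Estimate whole-cell inhibition as 1 − R_double / R_expected, where R_expected = R_single1 × R_single2 / R_wildtype.
7. Quote the reagent with the quietest controls, because this correction is only approximate.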